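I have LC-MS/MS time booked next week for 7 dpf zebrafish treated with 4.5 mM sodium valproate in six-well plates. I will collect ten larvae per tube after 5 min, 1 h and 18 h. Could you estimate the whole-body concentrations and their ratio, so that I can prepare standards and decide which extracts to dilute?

Plan on roughly 35, 110 and 35 µM, or 1 : 3 : 1, and dilute nothing beforehand. Valproate is mostly ionized, and only about 1–3% of the bath concentration is likely inside. A simple plateau model could overshoot your overnight value more than tenfold, because uptake and elimination can change during the soak. Experience varies between laboratories, so verify these estimates with a pilot.

Add collections at 30 min, 3 h and 8 h to bracket the peak, and repeat on three days. Wash for 15 seconds in 1% bovine serum albumin, including a dip-and-wash control for carryover.

Prepare larval-matrix standards equivalent to 4.5–450 µM in tissue, scaling by pooled mass / extract volume for the vial. Report µM as (ng/g) / molecular weight at 1 g/mL, and fit no plateau unless you see one.

Should the overnight level be lower, examine the final bath concentration, pH, larval health and metabolites before assigning a cause. Test any drug effects at the same times.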